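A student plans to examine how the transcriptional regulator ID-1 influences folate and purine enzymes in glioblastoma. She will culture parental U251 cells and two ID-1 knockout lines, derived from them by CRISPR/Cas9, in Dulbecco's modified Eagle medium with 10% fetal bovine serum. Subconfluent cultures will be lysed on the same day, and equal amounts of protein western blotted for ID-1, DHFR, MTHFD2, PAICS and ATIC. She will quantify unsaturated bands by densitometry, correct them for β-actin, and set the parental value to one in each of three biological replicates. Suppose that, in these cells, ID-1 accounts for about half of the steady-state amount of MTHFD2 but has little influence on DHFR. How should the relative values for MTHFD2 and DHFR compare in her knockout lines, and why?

MTHFD2 should fall to about 0.5 in both knockout lines, while DHFR should stay close to 1.

If ID-1 accounts for half of the steady-state MTHFD2, removing it leaves the half that is maintained independently. DHFR hardly depends on ID-1, so its level should change little. Because the bands are unsaturated and corrected for β-actin, their ratios to the parental value should track these amounts, with some scatter among the three replicates. The ID-1 blot will confirm that the protein is absent.

Could off-target editing distort this pattern? An unintended edit would have to disrupt one of the relatively few genes that appreciably control these enzymes, and do so in both lines to give a consistent false result. That is unlikely even if the lines share a guide RNA, and a stray edit in one would show up as disagreement between them. Matching reductions in MTHFD2 with unchanged DHFR would therefore support the conclusion that ID-1 selectively sustains MTHFD2, whether directly or indirectly.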